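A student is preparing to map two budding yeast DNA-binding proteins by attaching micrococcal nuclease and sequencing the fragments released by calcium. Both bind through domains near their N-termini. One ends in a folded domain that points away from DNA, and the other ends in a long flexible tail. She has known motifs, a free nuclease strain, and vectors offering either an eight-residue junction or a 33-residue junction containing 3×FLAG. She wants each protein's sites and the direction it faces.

Choose the 33-residue junction for both proteins, keeping the epitope between protein and nuclease.

Question 1. Why would the shorter junction not simply give finer maps?

Answer. At the folded C-terminus, it might leave the nuclease unable to reach DNA, making a bound protein look unbound. At the flexible C-terminus, the tail probably governs reach, so little would change. These explanations are unproven, and she should try eight residues only alongside 33 for each protein.

Question 2. How should she seek directional cuts?

Answer. She should tag the end held nearest DNA, probably the N-terminus here. She should then align strong motifs (p < 0.001) by strand and compare normalized, control-subtracted cuts on the two flanks. One-sided cutting indicates orientation, but symmetry does not exclude oriented binding.

Question 3. Which digestion time should supply her calls?

Answer. She should use about 30 seconds. A 20-minute digest may add poor-motif peaks, but these could be nonspecific cuts near real sites, even after free nuclease subtraction. They require independent evidence of binding.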